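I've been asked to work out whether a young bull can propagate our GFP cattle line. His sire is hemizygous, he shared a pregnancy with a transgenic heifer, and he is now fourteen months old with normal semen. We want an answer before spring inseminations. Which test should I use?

Green sperm would be convenient, but I'd be trusting a label to stay with its origin. Labels that wander exaggerate whatever they represent. Mitochondrial dyes do this under strong light, leaking into other membranes and keeping a cell bright as its mitochondria dim.

Cattle twins usually share fetal circulation. His sister's immune cells might conceivably label his sperm, and we could waste a season on a non-carrier.

In marmosets, scant evidence shows that a carrier's non-transgenic twin can have plenty of fluorescent sperm without detectable transgene DNA. For cattle that is just a suspicion, which DNA should settle. I'll run PCR on purified sperm and on skin fibroblasts, borrowing the marmoset blood-depletion method of freezing, thawing and reculturing for at least five days. I'll recommend him only if both are positive.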